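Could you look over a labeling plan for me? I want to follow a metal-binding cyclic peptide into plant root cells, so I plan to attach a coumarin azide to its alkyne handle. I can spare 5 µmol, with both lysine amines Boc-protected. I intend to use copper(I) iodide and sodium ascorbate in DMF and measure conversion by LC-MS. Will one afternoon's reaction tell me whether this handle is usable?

A blank result from that mixture could make you discard a perfectly good handle. Propargyl caspofungin can give no triazole with fluorescein azide even when Boc-protected, yet it couples in good yield once 2,2′-bipyridine is present. The benefit is known for that pair, so for your peptide it is the place to start.

Put bipyridine in your first attempt. Dissolve the 5 µmol in about 625 µL of DMF, giving 8 mM, and add 10 µmol of azide. As a first guess at the loadings, use 1 µmol of copper(I) iodide, 1 µmol of bipyridine and 2 µmol of sodium ascorbate.

Labs differ in what they get from this, so check it on your peptide. Mix everything except the bipyridine and copper, move a twentieth into a second vial, and give that vial its share of copper but no ligand. Complete the main reaction, hold both at room temperature, and compare them by LC-MS after four hours. If the ligand gives more triazole, keep it for all your labeling.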